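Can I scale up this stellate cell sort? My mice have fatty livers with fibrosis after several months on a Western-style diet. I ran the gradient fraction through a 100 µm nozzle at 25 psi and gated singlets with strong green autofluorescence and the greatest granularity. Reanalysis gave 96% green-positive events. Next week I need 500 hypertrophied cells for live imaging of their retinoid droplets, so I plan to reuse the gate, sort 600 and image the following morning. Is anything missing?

Best answer: Reading 96% green as 96% usable would badly overestimate your yield. At the top of the side-scatter range, most sorted cells are opaque under phase contrast and fluoresce all over instead of in droplets. Reanalysis happily counts them as positive.

Put a roof on your gate and collect medium scatter. You will see that band more easily with linear side scatter against log green. Use the 561 nm laser for scatter if you can, so that droplet fluorescence excited at 488 nm cannot contribute. Keep the green cutoff above healthy-liver and dim cells.

Before the big run, sort a little of both the medium and high bands and look at 100–200 cells from each. Count a cell as intact only if its fluorescence stays within distinct droplets, and put the roof where opaque ones take over. Trust your own counts, as this has not been established across diets or sorters.

Also, 600 is too few, because even the medium band is only about half intact. Allow 1,000–1,500 events, divided by your measured recovery. Pick out the intact cells and image on sort day, since opaque cells become more common in culture.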